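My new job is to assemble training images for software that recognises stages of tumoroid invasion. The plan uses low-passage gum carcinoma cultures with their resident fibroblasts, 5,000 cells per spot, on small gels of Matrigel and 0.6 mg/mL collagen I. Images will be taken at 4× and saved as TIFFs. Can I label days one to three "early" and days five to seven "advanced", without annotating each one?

Labelling by date assumes that only the process I care about changes with time. But these cells include some that exert force on their bedding. If that force gradually deforms it, the late images record mechanical damage along with the biology, and a classifier will learn whichever is easier to see.

The fibroblasts are my concern, since collagen sets them pulling, probably through integrin attachments. Their effect would arrive just as my "advanced" class begins. I could end up with a model that scores beautifully on held-out wells while calling any puckered, shrunken mass highly invasive.

So the wells need changing before I decide on labels. Collagen meant to encourage invasion can tear down the gel in dense mixed cultures at about day five, and I have no safe lower concentration to retreat to. I'll spot onto 4 mg/mL Matrigel with nothing added. To get invasive shapes, I'll feed with half complete Endothelial Cell Growth Medium 2 and half fibroblast-conditioned medium, using one pooled batch frozen at −80°C. I'll take each isolate through a full untreated week, and label by date only if the gels remain intact and the outlines really do grow more irregular.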